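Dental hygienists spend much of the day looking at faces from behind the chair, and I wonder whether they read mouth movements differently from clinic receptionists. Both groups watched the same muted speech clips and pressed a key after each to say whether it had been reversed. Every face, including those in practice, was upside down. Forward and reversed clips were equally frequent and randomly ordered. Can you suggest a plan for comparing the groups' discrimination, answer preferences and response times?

A standard two-group analysis will serve you well. Random ordering can mislead in reversal tasks when upright and inverted faces are mixed, apparently because people use orientation as a hint about direction and are slowed by its changes. All your faces were inverted. Orientation therefore never distinguished one trial from another, and shuffling playback direction was exactly right.

First, tabulate each person's hit rate H, from forward clips labeled forward, and false-alarm rate F, from reversed clips labeled forward. Apply the inverse cumulative normal z to both. Discrimination is d′ = z(H) − z(F), and answer preference is c = −[z(H) + z(F)]/2. Average each person's log response times.

Next, compare hygienists with receptionists on those three measures using independent-samples tests, and give an interval for each difference. Check each group's c against zero as well, remembering that values below zero mean a leaning toward "forward".

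You can interpret reliable differences as differences between the groups in judging inverted faces, without collecting the data again. Since people choose their occupations, describe any link with work experience as an association.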